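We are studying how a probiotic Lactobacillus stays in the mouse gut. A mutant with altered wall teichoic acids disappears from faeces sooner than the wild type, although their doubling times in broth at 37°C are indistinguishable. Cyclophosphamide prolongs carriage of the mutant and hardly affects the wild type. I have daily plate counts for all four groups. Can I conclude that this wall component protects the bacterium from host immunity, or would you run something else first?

Such counts can arise from weakened immunity or from cooler mice. Mice approach 38°C nightly, where some mutants fail, and cyclophosphamide can remove about a degree. Measure mutant growth rate divided by wild-type rate at 36, 37, 38 and 39°C, and record core temperatures day and night. If the ratio is worse at untreated temperatures, repeat with treated mice warmed to match controls. Losing the rescue then implicates cooling. This mechanism has only indirect support from fungal work, and in the gut the drug also alters mucosa and microbiota.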